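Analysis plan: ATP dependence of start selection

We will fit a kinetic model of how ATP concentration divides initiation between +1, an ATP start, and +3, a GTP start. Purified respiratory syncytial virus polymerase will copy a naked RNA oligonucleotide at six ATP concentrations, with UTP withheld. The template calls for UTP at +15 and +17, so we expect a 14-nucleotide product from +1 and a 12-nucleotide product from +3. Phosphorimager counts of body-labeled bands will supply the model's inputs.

The 14-mer will enter the model as +1 RNA only after its 5′ end has been checked. In this kind of reaction, some downstream RNA reaches the upstream product's length and can make up the entire band. The polymerase probably passes the first stop and halts at the second, although slippage could also add the length. A fit to raw counts could therefore yield a +1 parameter that really describes +3 RNA.

1. Label the +3 ends in 50 µl reactions containing about 10 µCi of γ-32P GTP, 50 µM cold GTP, 1 mM each of ATP and CTP, and 2 µM template. Use no UTP and no phosphatase. Only chains that begin with GTP retain this label. Repeat at the other ATP concentrations.

2. Pair every reaction with an otherwise identical body-labeled one, since low GTP could alter start choice.

3. Include a complete reaction to identify premature termination, and inactive enzyme to identify labeling unrelated to synthesis.

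4. Use the body-label ratio of the two bands to predict the γ signal of a 14-mer made wholly from +3. Expose long enough to see a small fraction of that signal.

5. Where the 14-mer carries γ label, estimate its downstream body signal as D = (γ14 / γ12) × B12 × (n14 / n12). Here B is body-label signal, and n counts the residues of the labeled nucleotide in each +3 product. The upstream estimate is B14 − D. This subtraction is a first attempt whose accuracy has not been established.

6. Divide each product's body signal by its own labeled-residue count before calculating shares.

Where an adequate exposure shows no γ label in the 14-mer, we will count it as +1 RNA. Everywhere else, its apparent +1 share will enter the model only as an upper bound, and fits to subtracted values will be marked provisional.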